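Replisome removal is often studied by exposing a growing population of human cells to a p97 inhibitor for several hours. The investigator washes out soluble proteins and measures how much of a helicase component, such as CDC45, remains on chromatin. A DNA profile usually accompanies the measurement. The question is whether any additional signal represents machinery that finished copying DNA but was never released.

An unchanged profile cannot demonstrate continued cycling. Inhibition of p97 appears to slow all phases together, preserving their proportions while unfinished forks keep their CDC45.

Progress must therefore be measured directly. Cells are labelled with 10 µM EdU for 20–30 minutes, washed, and then treated. Samples are taken from time zero until vehicle controls finish replication. For undivided labelled cells, position equals (mean DNA − G1 peak)/(G2 peak − G1 peak) and normally moves from about 0.5 towards 1. A smaller advance under inhibition means retention alone cannot establish failed unloading.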